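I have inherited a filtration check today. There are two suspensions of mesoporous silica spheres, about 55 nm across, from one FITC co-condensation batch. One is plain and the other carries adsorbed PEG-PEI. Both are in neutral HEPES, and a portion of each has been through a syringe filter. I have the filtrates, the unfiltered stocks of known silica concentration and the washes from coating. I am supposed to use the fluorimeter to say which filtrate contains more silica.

My first thought is to compare the filtrates directly, but that assumes equal light per milligram. PEG-PEI can cut it to between a fifth and a twentieth, however much the positive charge makes me expect brightening. With spheres this small, I should allow for a twentieth. I could easily blame the filter for particles that are still there.

I cannot simply multiply by twenty, since that figure has little data behind it. I will put plain stock through a mock coating and washes, match silica concentrations, and measure R = (coated − blank)/(bare − blank) at a single gain.

For the actual answer, I need dissolved particles and two calibration lines. I will dilute each unfiltered stock in HEPES, then mix every standard, blank and filtrate with an equal volume of 2 M NaOH. After rocking overnight, I will excite at 490 nm and read at 520 nm. Each concentration is (signal − blank)/slope from its own stock's line.

If digestion brings R near 1, the dye's environment was probably responsible. Otherwise, I will look for missing dye in those washes.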